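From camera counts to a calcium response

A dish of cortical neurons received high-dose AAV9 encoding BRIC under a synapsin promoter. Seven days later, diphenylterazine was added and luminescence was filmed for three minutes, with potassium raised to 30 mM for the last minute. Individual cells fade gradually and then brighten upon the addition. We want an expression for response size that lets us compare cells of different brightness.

After background subtraction, a cell's light is approximately L(t) = N·S(t)·g(t), where N is the amount of working sensor, S describes substrate supply, and g is the calcium-dependent gain, set to 1 at rest.

This assumes the sensor can respond. Overexpressed Orange CaMBI 110 breaks that assumption by forming fluorescent puncta in cells that then emit weakly and stay flat, which calls for early recording and exclusion of those cells. These neurons express BRIC, however, which is not known to form such puncta. The day 7 recording can be analyzed normally.

Before stimulation, g = 1, so the baseline is B(t) = N·S(t). Substrate consumption over a short recording gives roughly exponential decay, at rate k, from an initial value B₀ toward a plateau P:

B(t) = (B₀ − P)exp(−kt) + P.

Fit this to each cell's first two minutes and extend it through the third. Division cancels both sensor amount and substrate supply:

L(t)/B(t) − 1 = g(t) − 1.

Report the peak of this quantity after potassium addition for each cell.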